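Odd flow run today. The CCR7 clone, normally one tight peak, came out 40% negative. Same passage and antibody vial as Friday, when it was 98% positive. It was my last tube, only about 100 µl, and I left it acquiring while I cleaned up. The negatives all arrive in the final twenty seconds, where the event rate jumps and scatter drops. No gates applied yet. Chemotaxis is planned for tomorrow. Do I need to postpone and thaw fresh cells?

No, go ahead with tomorrow's chemotaxis. It looks as though the tube ran dry. With only 100 µl, the cytometer will have reached the bottom and started drawing air, and bubbles register as a burst of events with low scatter and little fluorescence. Cells that had really lost CCR7 would appear throughout the run, with normal scatter.

You can confirm this from the file you already have. Plot CCR7 fluorescence against time and gate on the steady stretch, stopping a few seconds before the event rate jumps. Then apply your usual scatter and singlet gates. You should get back one tight peak at about 98% positive, with a median close to Friday's if the settings were the same. A few thousand cells is plenty, and the result is usable as long as you note the time gate.

If too few events remain, or there is still a negative population among cells with normal scatter, stain a fresh aliquot today or first thing tomorrow, with an unstained control and a viability dye. That takes about an hour, and I'd only consider thawing if it also showed a real loss. Keep the staining temperature the same as Friday's, since CCR7 staining can be noticeably weaker in the cold.

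The cytometer may still have air in it, so prime or purge it according to the local procedure, then run water or beads to check that it is stable. Let the next user know if they have already started, because a bubble in the flow cell can disturb their samples too. For future runs, resuspend in 300 µl or so and set a stopping limit by time or volume, so that acquisition ends before the tube empties even if you're busy cleaning up.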